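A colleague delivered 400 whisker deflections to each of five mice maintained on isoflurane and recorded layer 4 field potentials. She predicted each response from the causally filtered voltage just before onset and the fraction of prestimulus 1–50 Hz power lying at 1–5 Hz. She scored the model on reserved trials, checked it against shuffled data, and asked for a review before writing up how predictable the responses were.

A rushed review would wrongly declare her score an underestimate because her band is narrow. That problem arises in awake cortex, where quiet and active states differ up to about 20 Hz and the numerator should be tuned as far as 40 Hz or beyond. Her mice were on isoflurane, and anesthetized cortex is what the 1–5 Hz convention was built for. There is no reason to assume that widening it would help. Her validation is sound, so she should report the held-out variance explained as it stands, stating the band and anesthetic.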